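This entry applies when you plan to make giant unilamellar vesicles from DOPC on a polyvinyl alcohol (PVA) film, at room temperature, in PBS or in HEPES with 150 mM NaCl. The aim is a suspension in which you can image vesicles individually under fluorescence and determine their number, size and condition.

Most people would first tap the chamber, which works in low-salt Tris. At this salt level, DOPC grows as crowded hemispheres anchored to the film, and tapping sheds them in dense clusters. Step 4 matters most.

1. Spin coat plasma-cleaned glass with 5% PVA (molecular weight about 145,000) and dry for 30 minutes at 50°C to form the swelling support.
2. Spread 5 µl of 1 mg/ml labeled lipid over a 22 mm circle with a microsyringe. Uniform coverage gives more detached vesicles than drops or stripes.
3. Remove solvent under vacuum for at least two hours, then swell in 1 ml of buffer for about an hour.
4. **Gently pipette 200 µl of buffer up and down just above the film.** This releases vesicles singly. Do not tap, and do not sonicate, because seconds in the bath increase defects.
5. Transfer with a cut tip, to limit shear, into a chamber coated with 3 mg/ml beta-casein, to limit sticking.
6. Count single, clustered and defective vesicles to document the harvest, then size the intact singles.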